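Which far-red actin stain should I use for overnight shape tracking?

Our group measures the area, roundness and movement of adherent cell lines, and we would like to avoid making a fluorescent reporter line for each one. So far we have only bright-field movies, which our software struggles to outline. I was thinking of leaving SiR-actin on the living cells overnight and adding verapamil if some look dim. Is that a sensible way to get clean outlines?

Best answer: Use SiR-XActin instead. Despite the similar name, it is a separate probe with roughly a hundredfold weaker grip on actin.

Put 0.5–1 µM in the culture medium, allow about two hours at 37°C, and start recording with the dye still present. Skip the verapamil. The signal can last beyond a day, but it washes out fast, so any fresh medium must contain probe too.

The trouble with your plan is that SiR-actin stabilises the filaments that shape the cell. HeLa cells can develop clumps of actin and blebs after six hours at just 100 nM, and adding verapamil can bring on blebs inside an hour. Blebs add perimeter. Since circularity is 4π × area / perimeter², an outline 10% longer at the same area scores about 17% lower.

Cell lines differ, and these observations come from the probe's developers, so test each line for the full staining and recording period. Compare it with solvent-only wells in bright field, and look for aggregates or thickened fibres in fluorescence. Brief polar blebs in anaphase are normal, but widespread interphase blebbing is a warning.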